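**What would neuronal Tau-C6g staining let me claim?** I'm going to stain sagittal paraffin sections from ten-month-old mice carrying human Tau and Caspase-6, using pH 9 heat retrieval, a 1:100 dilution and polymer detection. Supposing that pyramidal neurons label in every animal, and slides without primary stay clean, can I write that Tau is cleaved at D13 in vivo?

**Best answer:** You'd be treating a repeatable, plausible pattern as proof of identity. But an antibody's unintended partners also occupy particular cells, and they turn up just as faithfully in every animal.

Your pyramidal neurons could thus be positive with no cleaved Tau in them. In fact, this protocol labels wild-type mice too, though their Tau has no Tau-C6g epitope. What it labels is unknown.

So write "Tau-C6g immunoreactivity", and say that it doesn't establish cleavage. For the stronger claim, run a denaturing blot of frozen brain, about 20 µg per lane, with Caspase-6-digested recombinant human Tau as your standard. You need a Tau-sized band in your mice that is absent from wild types and undigested Tau. If none appears, don't claim the opposite either, as the blot can miss brain Tau that has been cut.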